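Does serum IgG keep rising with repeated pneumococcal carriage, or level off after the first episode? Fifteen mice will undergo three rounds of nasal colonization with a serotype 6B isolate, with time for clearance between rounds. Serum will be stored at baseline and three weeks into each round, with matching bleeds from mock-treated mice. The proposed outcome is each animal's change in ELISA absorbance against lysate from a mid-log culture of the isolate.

The antibodies will be induced by bacteria living in the nose, while the proposed antigen comes from young broth cultures. Carriage sera from mice generally react weakly with that material and more strongly with equal protein from biofilms, so a low, flat curve could understate the response.

We will therefore add lysate of washed, 24-hour biofilms. Because the gain requires a coating strain that forms good biofilms, TIGR4 will be included if crystal violet staining of the 6B isolate is faint. Both preparations will be lysed alike with detergent and coated separately at 2 µg/mL. All bleeds will be tested at 1:1,000 on the same coatings, and changes between rounds will be estimated within animals for each coating.

Is this certain to reveal boosting? The generally stronger signal is dependable in colonized mice. Evidence that broth lysate hides differences between groups is thin, however, and the second coating may simply confirm a plateau. We will publish both curves and describe the response as levelling off only if both do so.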